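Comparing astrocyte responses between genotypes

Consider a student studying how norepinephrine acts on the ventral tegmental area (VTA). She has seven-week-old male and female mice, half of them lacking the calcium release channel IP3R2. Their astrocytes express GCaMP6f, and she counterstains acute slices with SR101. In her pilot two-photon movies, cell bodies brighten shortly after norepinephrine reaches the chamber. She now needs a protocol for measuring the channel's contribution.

This brightening arises when norepinephrine activates α1 receptors, generating IP3 that releases stored calcium. Deleting IP3R2 largely silences astrocyte somata in many regions. In the VTA, however, roughly nine tenths may keep responding, with large oscillations replaced by a sustained rise about a third as high. A tally of active cells therefore misses most of the effect.

The first task is to establish the wild-type response. Although 10 μM norepinephrine can recruit nearly all somata, some preparations show no clear response at 40 μM, and the disagreement among laboratories is unresolved. If the VTA is quiet, use hippocampal astrocytes as a positive control and withhold judgment on knockouts.

Locate expressing, SR101-positive somata at 820 nm, where fluorescence is independent of calcium. At 920 nm, collect three baseline recordings, followed by three minutes of 10 μM norepinephrine in TTX. Calculate ΔF/F0 = (F − F0)/F0, taking F0 from before the application. A moving baseline would follow the knockout plateau and subtract it away.

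Define onset for each slice as the moment whole-field fluorescence exceeds its baseline mean by two standard deviations. Processes will lead the somata. Analyze the following minute, after which activity falls sharply. Count somata that exceed their own baseline mean by four standard deviations, but base the comparison on maximum amplitude, area under the curve and waveform. Knockout area may be roughly halved. Avoid peak frequency, since plateaus lack separable peaks.

To probe mechanism, wash out and reapply norepinephrine with a blocker, comparing second-to-first response ratios against blocker-free slices. Prazosin at 10 μM should nearly eliminate wild-type responses. Cyclopiazonic acid at 50 μM, begun immediately after the first application, should eliminate knockout somatic responses by depleting stores.

These expectations rest on narrow evidence from bath application in young adults. Absolute amplitudes depend on the microscope, and even the ratios need checking against local littermate controls.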